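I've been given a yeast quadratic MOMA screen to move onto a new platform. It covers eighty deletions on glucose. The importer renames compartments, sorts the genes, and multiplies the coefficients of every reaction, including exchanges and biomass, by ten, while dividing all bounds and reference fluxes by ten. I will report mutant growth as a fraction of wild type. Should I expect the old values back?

Rewriting the terms of a summed penalty can silently reweight it. MOMA has exactly that weakness: enlarge one reaction's coefficients and its flux shrinks, making it cheaper to change than its competitors. Equivalent models can then disagree even on lethality, which is the reason for measuring distance in metabolite turnover.

For the import to shift an answer, though, some reactions must become cheaper relative to others. Here all of them receive the same factor. Every candidate state's squared distance falls to a hundredth of its former value, so the nearest state remains the nearest. The factor in the biomass flux cancels when I divide mutant by wild type.

Whatever weighting the original screen had will carry over intact, and reproducing that screen is my whole task. I'll import the model, run MOMA as planned, and expect the same relative growth within solver tolerance.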